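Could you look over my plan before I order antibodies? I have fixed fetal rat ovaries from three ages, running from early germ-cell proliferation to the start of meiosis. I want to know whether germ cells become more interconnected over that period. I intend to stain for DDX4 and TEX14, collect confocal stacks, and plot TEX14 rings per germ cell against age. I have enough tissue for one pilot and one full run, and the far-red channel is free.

Put RacGAP in that free channel and count bridges with it. In mouse ovaries, TEX14 accumulates gradually, marking about half of bridges at E12.5 and nine in ten at E14.5, so TEX14 counts can rise while connectivity stays constant. This is not established for rats, so check each age in your pilot. With TEX14 hidden, count RacGAP rings that join two germ cells in three dimensions, and divide by germ-cell number. Then report the fraction carrying any TEX14 separately, as maturity. Requiring both markers would bring back the undercount.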